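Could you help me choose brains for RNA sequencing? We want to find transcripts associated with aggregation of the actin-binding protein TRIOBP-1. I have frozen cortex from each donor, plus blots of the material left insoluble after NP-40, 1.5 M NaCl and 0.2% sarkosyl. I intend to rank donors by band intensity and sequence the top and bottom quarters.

A pellet washed that gently still contains actin, so much of its TRIOBP-1 is probably functional protein bound to filaments. Losing that pool can outweigh a gain in scarce aggregates. Your bottom quarter could thus be richest in aggregates, which would reverse your expression contrasts.

Reclassify the donors before sequencing. Working cold, extract fresh homogenate twice with 0.5% Triton X-100 and wash twice in 1.6 M sucrose with Triton. Digest for 16 hours with DNase I in 1 M NaCl plus magnesium and calcium, wash without enzyme, and wash twice in 0.5% sarkosyl. Spin at 20,000 × g for 20 minutes after each extraction and 130,000 × g for 45 minutes thereafter. Dissolve in 8 M urea with 1% SDS.

Most importantly, adjust the washes on spare cortex until actin is undetectable while a known aggregate survives. Then blot each donor's homogenate and both pellets, score the new pellet blind, and sequence positives against matched negatives.

Evidence for this reversal is limited, so check whether your positives really have weaker original bands.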